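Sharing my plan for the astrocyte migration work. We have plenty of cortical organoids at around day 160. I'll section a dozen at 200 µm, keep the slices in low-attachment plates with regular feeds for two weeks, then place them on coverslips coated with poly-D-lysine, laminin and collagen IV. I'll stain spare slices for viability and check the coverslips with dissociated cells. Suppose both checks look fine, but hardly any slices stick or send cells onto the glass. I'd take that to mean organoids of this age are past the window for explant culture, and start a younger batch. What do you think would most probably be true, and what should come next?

Does age fit that result? I don't think it fits well. Cortical organoids around day 160 usually contain plenty of astrocyte lineage cells, and much younger ones have fewer. Migration may slow with maturity, but you would be seeing hardly any attachment either. That points me to the contact between tissue and glass.

Could the slices be dead, or the coating bad? Your checks make both unlikely. What do they leave untested? Dissociated cells meet the coating with freshly exposed surfaces. A viability stain shows that cells are alive. Neither tells me whether the outside of a cultured slice can grip.

What happens to that outside during two weeks afloat? A fresh slice has open faces with exposed cells and matrix. In suspension, neural tissue tends to heal over and round up. Cells and their processes can form a smooth, compact outer layer. I would expect that surface to stick less readily, and a rounded slice touches less glass. Capable astrocytes could be inside with no route out. A younger batch might fail after the same treatment, costing you months.

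Could the slices simply be drifting? Buoyancy and medium changes can prevent attachment, and healed slices would be especially vulnerable. I would want any comparison to give both groups the same chance to settle.

My best reading is that the floating period sealed the cut surfaces, and that the organoids are still usable. I think this is more likely than an age limit, though it remains an inference. Section a few more from the same batch and plate them that day, beside the floated slices. Start both in minimal medium and leave them undisturbed while they attach. If the fresh slices stick and send out cells, drop the floating step. Hold off on the younger batch until you've seen that comparison.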